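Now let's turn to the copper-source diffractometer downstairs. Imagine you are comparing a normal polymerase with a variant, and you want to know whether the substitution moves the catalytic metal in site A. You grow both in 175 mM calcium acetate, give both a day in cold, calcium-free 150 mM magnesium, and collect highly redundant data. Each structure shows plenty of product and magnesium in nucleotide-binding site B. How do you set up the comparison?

First establish which metal you are comparing, because either site A could still be some three-quarters calcium. Site B can swap its ion while A holds on, and product only tells you that chemistry happened before freezing. So start each A site at seventy percent calcium and thirty percent magnesium. Refine those occupancies on their own, totaling no more than one, with B-factors near their neighbors'. We have little evidence on how widely that ratio applies, so check your anomalous maps. With copper radiation, if sulfur shows up, substantial calcium should too.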